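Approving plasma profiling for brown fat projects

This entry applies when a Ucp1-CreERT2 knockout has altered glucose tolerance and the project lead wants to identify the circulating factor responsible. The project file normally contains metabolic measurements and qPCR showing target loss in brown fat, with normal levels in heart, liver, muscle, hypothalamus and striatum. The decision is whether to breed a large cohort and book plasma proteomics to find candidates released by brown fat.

1. Map recombination with a Rosa26-tdTomato cross before approving the cohort or extending the PCR panel. Profiling assumes that the phenotype starts in fat, but this driver can also recombine in a small fraction of choroid plexus cells, which even long panels overlook.
2. Match age, tamoxifen schedule and housing temperature, because these affect recombination. Include Cre-negative and uninduced mice to reveal background and leakiness.
3. Inspect organs broadly, then section them. Preserve the plexus within the ventricles, because hypothalamus and striatum cannot stand in for it.
4. Assay each fluorescent site for the deleted target allele. Reporters can overstate deletion, and the plexus evidence is limited and qualitative.
5. Recheck target mRNA in white fat after any cold exposure, because cold activates Ucp1 there.
6. Require an independent driver or local deletion if the gene could influence glucose tolerance from another site. Otherwise, proceed with profiling.
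7. Record the tissues tested and name the choroid plexus, stating whether it was examined, so that later readers do not assume the whole brain was cleared.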